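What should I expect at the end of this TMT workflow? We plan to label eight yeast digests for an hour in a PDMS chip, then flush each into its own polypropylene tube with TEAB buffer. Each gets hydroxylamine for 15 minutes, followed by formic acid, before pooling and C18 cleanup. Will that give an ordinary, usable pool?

Best answer. Whenever part of a bench protocol moves onto a device, check which mixtures will touch the new material, because it may tolerate less than a tube does. With PDMS, the sequence to watch is hydroxylamine and then formic acid. This can darken channels and create bubbles that displace sample, perhaps through breakdown of the hydroxylamine. People who finish on the chip therefore use an hour with Tris.

That problem requires the two reagents to meet inside the PDMS. Your peptides leave in buffer, and both additions happen in polypropylene, so the chip sees neither. Expect a normally quenched pool, and keep your 15 minutes of hydroxylamine as written.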